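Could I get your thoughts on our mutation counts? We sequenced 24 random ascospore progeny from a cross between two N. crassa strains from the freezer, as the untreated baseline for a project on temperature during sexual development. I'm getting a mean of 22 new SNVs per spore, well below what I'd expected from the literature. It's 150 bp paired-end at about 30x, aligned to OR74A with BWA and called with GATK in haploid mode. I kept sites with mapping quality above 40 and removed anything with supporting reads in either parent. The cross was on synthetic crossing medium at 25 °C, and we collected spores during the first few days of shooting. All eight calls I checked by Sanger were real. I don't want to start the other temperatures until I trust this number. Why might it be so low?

I'd suspect your filters first. Most sexual mutations come from RIP in duplicated sequence, and Sanger checks can't reveal missed calls.

1. The mapping cutoff discards repeats, and mismapped parental reads can veto real mutations. Rerun at mapping quality 20, tolerating a stray parental read. A surge of clustered C-to-T and G-to-A calls would support this.
2. Early spores carry less RIP. Sequence about six collected a week or two later.
3. One RIP-deficient parent, such as Mauriceville (FGSC 2225), would roughly halve the count. Check both rid sequences and assign mutations to parents using flanking SNPs. If one contributes almost none, replace it and redo the baseline.
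4. Your parents may have few RIP-susceptible duplications, or ones absent from OR74A. If the other checks change little, map to long-read parental assemblies.

If the count holds and both parents show RIP, accept 22 as this cross's baseline. Report repeats and unique sequence separately per callable base, and match collections by developmental stage, since temperature shifts the timing of shooting.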